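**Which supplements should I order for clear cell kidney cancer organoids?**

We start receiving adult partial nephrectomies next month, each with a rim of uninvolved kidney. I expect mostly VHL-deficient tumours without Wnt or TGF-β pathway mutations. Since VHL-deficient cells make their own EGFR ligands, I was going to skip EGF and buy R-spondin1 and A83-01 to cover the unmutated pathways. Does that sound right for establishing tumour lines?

**Accepted answer**

Reverse that order. Use EGF, starting at 50 ng/mL, and leave out R-spondin1 and A83-01 from the first plating. Most of these tumours need added EGF whatever their genotype suggests. The other two help stray normal kidney cells, which can overrun your culture.

Use that uninvolved rim to confirm the choice. Seed tumour and normal cells equally in fully supplemented medium and in versions missing one ingredient apiece. After a fortnight, express organoid counts relative to each tissue's fully supplemented control. Drop whatever the normal cells miss and the tumour cells do not.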